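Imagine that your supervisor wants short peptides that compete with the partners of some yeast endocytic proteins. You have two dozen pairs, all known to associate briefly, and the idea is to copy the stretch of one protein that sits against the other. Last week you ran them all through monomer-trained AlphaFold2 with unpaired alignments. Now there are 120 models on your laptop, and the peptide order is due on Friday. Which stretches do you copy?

Sort those models by interface energy, calculated after constrained relaxation, before you copy anything. A peptide taken from a wrong pose imitates a contact that does not exist.

Here is how. Run Rosetta FastRelax with the backbone and side chains tethered to where they started, and switch ramping off so that the tethers stay tight. Without relaxation, you would largely be measuring clashes. Next, ask InterfaceAnalyzer for the cross-interface energy under REF15. Around −16 Rosetta units or more negative means probably right, so take your contact stretches from those models.

Why not just trust AlphaFold's confidence? Well, two beautifully folded chains can earn a high overall pLDDT while hardly touching. Restricting pLDDT to the interface helps, and it spots the superb models, but for telling usable from wrong it is barely better than pTM. So keep a good-energy model even when its confidence is lukewarm.

Not every lab finds this advantage, so try both scores on similar solved complexes and check that cutoff. And you will still have to test whether the peptides compete.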